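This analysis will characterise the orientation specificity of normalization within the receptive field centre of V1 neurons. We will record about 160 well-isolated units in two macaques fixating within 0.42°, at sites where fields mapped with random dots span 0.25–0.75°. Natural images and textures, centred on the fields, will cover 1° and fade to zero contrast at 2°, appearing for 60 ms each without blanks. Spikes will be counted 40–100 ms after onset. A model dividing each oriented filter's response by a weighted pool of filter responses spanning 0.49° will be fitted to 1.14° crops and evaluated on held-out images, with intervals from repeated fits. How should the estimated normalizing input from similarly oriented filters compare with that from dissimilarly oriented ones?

I'll start with the sizes. The mapped fields span 0.25–0.75°, while the images extend to 2°, so some contrast falls outside them. Surround suppression prefers the cell's own orientation, and orientation is correlated across natural images, so the model could credit surround effects to similarly oriented central filters.

Could that create the whole result? Dot mapping underestimates the summation field, often by roughly twofold, which puts these centres at around 0.5–1.5°. The full-contrast 1° patch is about that size, and most of the surround, extending over several degrees, sees fading contrast or grey. Tuned surround suppression also tends to lag the initial response by roughly 10–30 ms, so it affects only part of the counting window, and it is weaker for heterogeneous images than for matched gratings. Finally, the pool reaches only about 0.25° from the centre and captures just the portion of that suppression predictable from there. I expect some leakage for the smallest fields, but probably too little to dominate.

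The fixation limit is comparable to a field's width, but typical eye scatter should be nearer 0.1–0.2°, and displacement blurs position without rotating the image. Without blanks, the preceding image's response also spills into the count, but with random ordering it mostly adds noise.

Within the centre, cross-orientation suppression shows that dissimilar orientations contribute, but does not require equal contributions. Local cortical input is biased towards similar preferences, so I expect a tuned component on top of a broad one.

The estimated normalizing input should therefore be stronger from similarly oriented filters, as a rough guess by one and a half to two times, with substantial dissimilar input and variation between units. I would compare weights multiplied by filter activity over equal orientation ranges, and read the difference as mainly reflecting normalization within the centre.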